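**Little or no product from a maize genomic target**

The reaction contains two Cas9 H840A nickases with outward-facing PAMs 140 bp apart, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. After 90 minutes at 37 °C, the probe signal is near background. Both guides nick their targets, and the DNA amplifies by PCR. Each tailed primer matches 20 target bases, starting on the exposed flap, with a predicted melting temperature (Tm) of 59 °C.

**Likely cause.** The primers reach too little of the DNA between the Cas9 sites. Klenow appears to stall at the far Cas9, leaving a strand without the second primer's flap-binding site. Of the 20 matching bases, only about four can pair with that strand. Gene 32 protein loosens this contact further, so copying stays linear.

**Check.** Delete the tail and the 16 flap-binding bases from each primer's entry in a nearest-neighbor calculator. The remaining 3′ overhang should have a Tm above 50 °C.

**Remedy.** Lengthen both primers at their 3′ ends, following the same template strand inward, until each overhang passes. This usually takes 15–25 overhang bases, or roughly 30–40 target-binding bases altogether. Leave the flap segments alone, since values of 40–56 °C suffice there. Repeat with 50 nM of each primer and the genomic dose of gene 32 protein, 8 µM, alongside a control lacking Cas9.

**If the signal stays low.** The stall is an inference and the cutoff is a working rule. Test a ladder of overhang lengths, especially if you have changed enzymes or temperature.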